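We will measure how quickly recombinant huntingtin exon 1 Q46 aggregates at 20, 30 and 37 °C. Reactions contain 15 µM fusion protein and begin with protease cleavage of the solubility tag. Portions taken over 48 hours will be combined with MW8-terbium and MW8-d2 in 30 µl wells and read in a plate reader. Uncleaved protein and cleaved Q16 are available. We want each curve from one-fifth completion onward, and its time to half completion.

**Working concentration.** Every time point will be read at 750 nM total monomer equivalents. At one-fifth completion, this supplies about 150 nM aggregate if conversion is eventually near complete. That is several times the approximate 40 nM floor of MW8/MW8 TR-FRET. A conventional dilution to around 10 nM, meant to prevent antigen excess, would probably hide even the finished reaction.

**Wells.** Portions will be diluted tenfold in albumin and Tween-20 buffer, and 15 µl will be added to 15 µl of mix containing 5 ng donor and 50 ng acceptor. This preserves the standard 1 ng and 10 ng per 6 µl. Emission at 665 and 615 nm will be recorded after one hour at room temperature. Uncleaved protein and Q16 will serve as specificity controls.

**Acceptance.** The expected window of two log units is not well established across readers. We will therefore titrate endpoint material twofold from 3 µM to about 20 nM, requiring proportionality between 150 and 750 nM. Readings under the blank mean plus three standard deviations will be reported as below detection, since they cannot show that aggregates are absent.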